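Antigen presentation assays gauge how cells process a protein by the interferon that responding T cells release. Pretreating presenting B-cell lines with rapamycin can reduce that release even for ready-made peptide, possibly through drug carryover or weaker general stimulation, so processing gets blamed unfairly.

Chromosome-binding assays have a related weakness. Destroying the cofactors CBP and p300 can boost output from an introduced gene, and the additional protein possibly conceals poorer binding. In both cases, the intervention has a second route to the readout.

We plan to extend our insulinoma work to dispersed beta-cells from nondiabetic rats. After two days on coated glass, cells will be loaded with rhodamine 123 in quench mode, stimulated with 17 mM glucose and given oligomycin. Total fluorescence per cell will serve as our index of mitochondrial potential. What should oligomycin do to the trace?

An inhibitor aimed at the signal's source may have such a route too, and the trace would not distinguish it from the intended one. Light output from mitochondria corresponds here to stimulatory capacity or protein supply. In insulinoma lines, oligomycin lowers that output, creating a whole-cell "hyperpolarization" with no real counterpart.

A fall is therefore plausible, but in primary cells neither dimming nor a true response can be assumed. A matched control or adjusted dose helps in the other assays, whereas here the two signals must be separated within the image.

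1. Record at 60×, NA 1.4, ending with 1 µM FCCP.
2. High-pass filter the series and project its maximum to locate nuclear areas that mitochondria never visit.
3. Measure those areas unfiltered, subtract background and normalize to baseline. FCCP should brighten them.
4. Track filtered mitochondrial fluorescence alongside, and infer hyperpolarization only when nuclear fluorescence drops.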